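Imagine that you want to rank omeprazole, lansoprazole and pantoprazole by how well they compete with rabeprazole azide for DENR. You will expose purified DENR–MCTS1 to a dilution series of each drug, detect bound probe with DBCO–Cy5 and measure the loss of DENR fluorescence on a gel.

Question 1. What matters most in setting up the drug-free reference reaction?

Cap the free thiols by including at least 1 mM N-ethylmaleimide (NEM) with the probe. This sounds self-defeating, but the zinc-bound cysteines are largely spared by NEM and still react with rabeprazole azide. Leaving NEM out produces a weak, diffuse reference band and fluorescence on MCTS1, a poor baseline for measuring competition. With NEM, DENR stands out more strongly and sharply, although the size of that change hasn't been determined. The suspected cause of the poor band is exchange between free thiols and the disulfide-linked label.

Question 2. How should you decide when to add the blocker?

Test it directly, since quenching promptly after labelling could be just as good.

1. Set up drug-free reactions with NEM shortly before the probe, together with it, straight after labelling, and absent.
2. Use 2 µM probe for 10 minutes at room temperature.
3. Pair each with a reaction lacking probe, because free thiols can pick up the dye themselves.
4. Click with 1 µM DBCO–Cy5 for 2 hours and scan one non-reducing gel.

Choose early addition if its DENR band is stronger and cleaner than with the late quench. If not, choose the quench. This choice concerns purified complex, and live cells should be labelled before blocking.

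Question 3. How do you obtain the ranking?

Run each dilution series using your chosen order, with matched solvent and drug exposure times. Keep NEM exposure identical too, because it releases zinc as time passes. Subtract dye-only background, correct for protein loading and divide each DENR signal by the drug-free value. Plot that fraction against drug concentration, and repeat the series independently. Rank as the strongest competitor under these conditions the drug that halves the signal at the lowest concentration, and treat differences within the replicate scatter as ties.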